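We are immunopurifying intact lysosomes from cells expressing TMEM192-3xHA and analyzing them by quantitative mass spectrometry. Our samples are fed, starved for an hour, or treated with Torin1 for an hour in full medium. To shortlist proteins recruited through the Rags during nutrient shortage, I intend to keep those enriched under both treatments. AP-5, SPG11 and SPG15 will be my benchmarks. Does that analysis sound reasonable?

Your filter would discard those benchmarks. Expect all six subunits to rise with starvation and drop below fed levels with Torin1. Starvation dislodges mTORC1, whereas Torin1 locks it onto lysosomes, where it may displace other proteins, though that remains unproven.

Normalize to resident lysosomal membrane proteins, then calculate starved/fed and Torin1/fed ratios separately. Check mTOR and RAPTOR first: they should decline with starvation and persist or rise with Torin1. Then search for proteins that go up with starvation and down with the drug. Examine other patterns too, because Rag partners differ.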